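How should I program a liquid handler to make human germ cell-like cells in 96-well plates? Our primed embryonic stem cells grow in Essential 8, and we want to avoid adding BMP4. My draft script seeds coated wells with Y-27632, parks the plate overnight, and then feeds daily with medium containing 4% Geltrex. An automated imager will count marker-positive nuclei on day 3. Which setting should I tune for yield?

Most people would start with a density series, but that will not rescue this script. Matrix first added a day after seeding produces epiblast-like or amniotic cysts lacking germ cell-like cells. Early addition lets amnion-like and germ cell-like cells develop together.

Dispense 35,000 cells/cm², and schedule a gentle exchange 2.5 hours later into cold-mixed Essential 8 containing 4% Geltrex and 10 µM Y-27632. From 24 hours after seeding, feed daily with the same mixture minus the inhibitor. The window is only roughly mapped, so check your line against columns overlaid at 12 and 24 hours.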